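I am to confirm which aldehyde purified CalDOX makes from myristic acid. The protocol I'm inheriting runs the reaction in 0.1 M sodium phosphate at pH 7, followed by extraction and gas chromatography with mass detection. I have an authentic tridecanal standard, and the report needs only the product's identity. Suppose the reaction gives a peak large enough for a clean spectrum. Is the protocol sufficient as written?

The phosphate makes me pause. Purified CalDOX and LepDOX are much less active in it at 0.1 M than in acetate or Tris at the same pH. Buffer choice can also distort their pH profiles, with Davies universal buffer narrowing a plateau that spans pH 6–9 to a little activity at pH 7. If I were measuring routine rates, I would use Tris–HCl at pH 7. For a pH curve, I would use acetate, Tris and glycine separately.

But I am asked only what the product is, and the reaction supplies enough of it to analyse. A lower rate doesn't undermine a positive identification. Tridecanal has the same retention time and mass spectrum however slowly it forms, and I won't be treating the peak area as a measure of what the enzyme can achieve. Changing the buffer would add work without changing the answer.

I'll keep the phosphate protocol, run the extract beside the standard and a no-enzyme blank, and name the aldehyde from the matching retention time and spectrum.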